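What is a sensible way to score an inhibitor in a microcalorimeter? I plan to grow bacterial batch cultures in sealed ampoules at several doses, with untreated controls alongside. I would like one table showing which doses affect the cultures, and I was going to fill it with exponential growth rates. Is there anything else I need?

Scoring the exponential rate is the usual choice, but it describes only the opening stretch of a batch culture. In one Lactococcus lactis strain, uranyl leaves that stretch almost unchanged while lowering the second heat-flow peak and moving it to lower cumulative heat. Copper slows the same strain from the start, so you need to find out how your own compound behaves.

Run vehicle controls and two doses spanning your range, in triplicate from one inoculum. Keep recording until heat flow is nearly back at baseline. Subtract cell-free inhibitor blanks, integrate each trace from inoculation, and overlay heat flow against cumulative heat, which tracks biomass formed. The initial slope gives the early growth rate. Keep the time plots too, because only they show lag.

If the curves coincide or differ by one constant factor in heat flow, rate and lag suffice for those doses in that medium. If later peaks change beyond replicate scatter and by more than the initial slope predicts, give each peak's height and position their own columns in your table.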